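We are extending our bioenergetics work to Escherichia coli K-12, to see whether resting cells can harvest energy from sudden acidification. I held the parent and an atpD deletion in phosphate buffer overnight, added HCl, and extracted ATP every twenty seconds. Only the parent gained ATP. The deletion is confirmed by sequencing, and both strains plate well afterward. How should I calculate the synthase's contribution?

Your only blank is an F1 mutant that has gone all night without food. Plating shows that it recovers when fed, but it may have been incapable of prompt substrate-level ATP production during your assay. Its flat trace would then hide any background present in the parent.

1. Add an FO deletion, since such a strain can retain normal metabolism and still gain ATP after acid.
2. Grow and starve all three strains identically.
3. Give separate aliquots of each HCl, a mock addition or 5 mM glucose.
4. Using ATP per biomass, calculate R as the pulsed aliquot's change minus the mock's change.
5. Judge glucose first, and reject as background any mutant that falls far short of the parent.
6. With a qualifying mutant, take R(parent) − R(mutant) after acid as a provisional estimate, leaving the mutant's own rise unassigned. Without one, give no figure.

The concern comes from limited evidence in Zymomonas, and the glucose aliquots will show whether your E. coli is affected. For now, write that the rise is consistent with synthase activity, with general metabolic impairment not excluded.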